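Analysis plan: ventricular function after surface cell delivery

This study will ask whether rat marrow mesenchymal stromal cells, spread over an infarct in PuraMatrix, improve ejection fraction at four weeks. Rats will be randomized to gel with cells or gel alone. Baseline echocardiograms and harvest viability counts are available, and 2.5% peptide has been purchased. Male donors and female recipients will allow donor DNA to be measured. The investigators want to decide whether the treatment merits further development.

The functional comparison is interpretable only if living cells stay on the heart. We therefore specify that the peptide will not be neutralized before use. Adding NaOH produces aggregates and increases cell death. Sonicating those aggregates restores viability, but the material is almost wholly lost from the heart within an hour. Either preparation could make useful cells appear ineffective. The unadjusted mixture, at pH 4–5, is tolerated for an hour.

1. We will pilot final peptide concentrations of 0.8%, 0.9% and 1.0%. Lower concentrations hold poorly, while 1.2% or more reduces survival. Stock volume will equal 80 µL × target percentage ÷ 2.5, giving approximately 26, 29 and 32 µL.
2. Sonicated acidic stock will be brought to 40 µL with concentrated sucrose, giving about 10% sucrose. One million cells will be suspended separately in 40 µL of Hanks' balanced salt solution. Controls will omit only the cells.
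3. The portions will be gently combined after the heart is exposed and applied dropwise within twenty minutes.
4. Candidate mixtures must show dead-cell staining comparable to saline at 10 and 60 minutes. A 20 µL drop must also stay put on a vertical slide for five minutes.
5. Because slide adhesion cannot establish retention, separate animals will be examined for labeled cells and donor DNA one hour after chest closure. Most of the dose should remain. DNA will not be treated as proof of viability. These checks are required because the evidence on neutralization is narrow.
6. With one passing formulation fixed, blinded readers will measure four-week ejection fraction. We will report the group difference, adjusted for baseline, with its 95% confidence interval.

If delivery checks fail, enrollment will wait until the preparation is corrected. Early retention will not be presented as evidence of four-week engraftment.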